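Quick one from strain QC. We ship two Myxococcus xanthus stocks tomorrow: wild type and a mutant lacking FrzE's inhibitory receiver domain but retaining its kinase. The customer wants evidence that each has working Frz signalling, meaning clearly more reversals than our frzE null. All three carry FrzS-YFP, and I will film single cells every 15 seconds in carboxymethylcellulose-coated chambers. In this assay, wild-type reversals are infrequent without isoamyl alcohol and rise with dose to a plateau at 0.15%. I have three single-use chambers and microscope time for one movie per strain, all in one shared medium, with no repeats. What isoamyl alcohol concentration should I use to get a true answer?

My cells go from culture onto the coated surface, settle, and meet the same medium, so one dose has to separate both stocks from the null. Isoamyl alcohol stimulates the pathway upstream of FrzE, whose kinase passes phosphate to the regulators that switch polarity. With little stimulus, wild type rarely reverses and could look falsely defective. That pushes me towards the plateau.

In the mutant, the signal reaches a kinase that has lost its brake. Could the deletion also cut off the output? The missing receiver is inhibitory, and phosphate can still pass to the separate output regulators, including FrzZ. What if I give that unbraked kinase a dose that already saturates wild type? Its output could exceed anything wild type produces, so my dose curve would no longer be a guide. Reversing requires a switch that flips and resets repeatedly, and excess signal might either hold it at top speed or jam it. A moderate dose avoids that gamble: the mutant should need little help, and wild type only has to beat the null.

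Reasoning takes me no further. The few measurements available suggest that these mutants reverse more than wild type at low doses but nearly stop above about 0.075%. Over-signalling is the likely explanation, though the mechanism is unsettled. A short mutant titration would show the turning point, but I have no spare chambers, so I should stay comfortably below it while still stimulating wild type.

I will use 0.05% isoamyl alcohol for all three strains, because the plateau dose risks making a sound mutant look like the null. I will count only reversals accompanied by a FrzS-YFP pole switch, so that jiggling does not obscure wild type's smaller margin.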